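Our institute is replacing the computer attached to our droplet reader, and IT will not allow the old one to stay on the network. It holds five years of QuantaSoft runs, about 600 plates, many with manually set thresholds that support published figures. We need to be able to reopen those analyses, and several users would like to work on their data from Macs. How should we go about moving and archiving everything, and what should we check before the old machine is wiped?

I'd keep a read-only archive, preserve your exact QuantaSoft version, and ask IT to retain the old computer offline until the replacement is validated. Newer software may reanalyse old files differently, so opening a plate doesn't prove that its thresholds survived.

1. Have IT make a full disk image. Save the installers, version numbers, and reader configuration and calibration files.

2. Copy every run folder whole, including the .qlp data and .qlt templates, and search users' desktops for strays. Keep two copies in separate locations, verify them by checksum, and analyse only working copies.

3. For published plates, use the old machine to export the results CSV, amplitude and cluster data, and plots showing the thresholds. Compare these with the papers now, since manual thresholds may never have been saved. Make an index linking figures to plates and wells.

4. Ask Bio-Rad which software and Windows versions support your reader and firmware, and whether calibration needs transferring. If you move to QX Manager, keep the original QuantaSoft on a separate PC or virtual machine.

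5. Give Mac users remote desktop access to a Windows analysis machine, since both programs are Windows-only. Parallels is an alternative for offline work, but test it first on Apple silicon. People comfortable with R can use the ddpcr package on exported amplitudes.

6. Before wiping, reopen every published plate from the archive on another computer, plus about 20 others spanning different years and users. Thresholds, sample names, accepted and positive droplet counts, and concentrations should match the old machine. Include some hand-drawn 2D clusters and merged wells.

7. Run a control plate on the new computer from an ordinary user account, with sleep and automatic restarts disabled, and confirm that the disk image restores.

If IT will let you, keep the original drive in a labelled box. It is cheap insurance against a file nobody remembers until a reviewer asks for it.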